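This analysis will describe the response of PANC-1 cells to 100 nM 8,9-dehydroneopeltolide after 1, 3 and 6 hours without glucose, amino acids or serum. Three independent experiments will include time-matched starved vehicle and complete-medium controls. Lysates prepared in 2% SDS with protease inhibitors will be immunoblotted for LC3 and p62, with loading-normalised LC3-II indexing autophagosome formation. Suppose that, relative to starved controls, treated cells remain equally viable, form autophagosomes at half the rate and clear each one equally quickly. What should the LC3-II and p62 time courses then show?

LC3-I is lipidated onto forming autophagosomes, after which the outer pool is recycled to LC3-I and the inner pool is degraded in lysosomes. Low LC3-II could therefore reflect faster destruction, but halving it that way would require roughly doubled clearance, and you have stipulated equal clearance. With the same lifetime and half the formation rate, the autophagosome pool tends towards half the control size.

Meanwhile, p62 that escapes capture stays soluble or collects in aggregates. A mild detergent could leave those in the pellet, but 2% SDS should recover them along with membrane-bound LC3-II. New synthesis and other degradation routes also affect p62, although nothing here suggests that they would differ enough between the starved groups to reverse the result.

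Expect LC3-II to be lower in treated cells than in time-matched starved vehicle cells, approaching roughly half once pre-existing autophagosomes have turned over, with possibly a smaller gap at 1 hour. It need not fall below the complete-medium level. The p62 band should decline more slowly and remain above starved vehicle, most clearly at 3 and 6 hours. That pattern fits reduced formation, and in real samples, where clearance is unknown, a short bafilomycin A1 pulse should confirm it by showing about half the LC3-II accumulation.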